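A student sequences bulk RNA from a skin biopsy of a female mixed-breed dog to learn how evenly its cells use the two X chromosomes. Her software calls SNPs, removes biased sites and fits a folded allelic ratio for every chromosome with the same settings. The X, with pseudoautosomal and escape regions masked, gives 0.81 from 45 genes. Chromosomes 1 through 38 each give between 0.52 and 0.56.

Question 1: When does a high X ratio fail to measure a cell fraction?

Answer: It fails when the sample is also imbalanced on autosomes, as might follow contamination. A value of 0.60 or more on either size-matched autosome is grounds for rejection.

Question 2: Does that apply to this biopsy?

Answer: It does not. Every autosome was analyzed identically and is balanced.

Question 3: What should she conclude?

Answer: She can take the usual reading, that roughly 81% of the sampled cells share one active X, whose parental origin is unknown.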